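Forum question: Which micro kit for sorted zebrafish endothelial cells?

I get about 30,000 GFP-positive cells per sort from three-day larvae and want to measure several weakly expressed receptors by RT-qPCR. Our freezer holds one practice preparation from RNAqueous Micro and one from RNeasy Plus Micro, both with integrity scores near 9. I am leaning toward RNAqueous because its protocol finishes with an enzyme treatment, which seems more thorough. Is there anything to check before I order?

Best answer: Put 2 ng of each RNA into qPCR without reverse transcription, using primers for a multicopy zebrafish repeat. Alongside it, run no-template controls and a reference gene whose primers amplify genomic DNA. The repeat's abundance exposes leftover DNA that the gene misses. Integrity scores cannot tell you this, and stray DNA can masquerade as weak receptor expression.

I would order RNeasy Plus Micro. With small samples, its gDNA Eliminator column removes nearly all DNA unaided. The RNAqueous DNase sounds more thorough but tends to leave more, sometimes even after another digest. That preference rests on limited whole-embryo evidence, so confirm it on your cells.

Make about five preparations with the removal step and five without. Treat half of each eluate with Heat&Run DNase, which needs no cleanup. For each assay, 2^(Cq untreated − Cq treated) estimates the fraction left. If only the repeat comes up faintly, extra digestion is optional. If the reference gene appears, digest and test again.

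Also, sort straight into lysis buffer, keeping the sorted volume no larger than the buffer volume.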